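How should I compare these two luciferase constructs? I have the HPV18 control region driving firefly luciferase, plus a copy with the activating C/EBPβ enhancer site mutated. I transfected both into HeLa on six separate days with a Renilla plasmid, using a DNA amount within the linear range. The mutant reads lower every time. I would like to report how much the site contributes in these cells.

Most people would normalize to Renilla and compare the constructs within each day, and that is right here. Average the six log2(mutant/wild type) values, calculate a 95% t interval and convert back to ratios.

Trouble arises when the host cannot support activation through the site. In C33A this mutation can look harmless, possibly because BRM and BRG1 are scarce. You used HeLa, where a roughly fourfold drop is expected, so go ahead. Results vary between labs, so check that figure against your own interval and report your estimate as applying to HeLa.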